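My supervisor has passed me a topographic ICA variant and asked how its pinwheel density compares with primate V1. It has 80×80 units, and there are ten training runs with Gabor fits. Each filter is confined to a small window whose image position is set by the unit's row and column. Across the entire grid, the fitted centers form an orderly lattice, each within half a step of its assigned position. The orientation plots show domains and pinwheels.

Can I treat this grid as a piece of cortex? With standard topographic ICA I couldn't. There, far-apart clusters can look at the same image location, and domains on the grid dissolve when units are placed at their fitted centers. Here, though, the centers form one orderly lattice across the whole model. The grid is already a scaled copy of visual space, so I'll do the usual grid analysis.

First, I'll mask units whose Gabor fit has a mean absolute error above 12.5% of the filter's range. A meaningless angle could produce a false pinwheel.

Second, I'll display orientation θ on the grid with a color scale that wraps at 180°, and look for edge artifacts. Any border I trim will be the same in every run.

Third, I need the domain spacing. I'll build z = exp(2iθ), remove its mean, set masked entries to zero and take the two-dimensional power spectrum. After averaging over direction, I'll find the peak frequency in cycles per grid step. Its reciprocal is the spacing Λ.

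Fourth, I'll walk around every 2×2 block of valid units, wrapping each orientation difference into the interval from −90° to 90° and adding them up. A total of +180° or −180° marks a pinwheel. I'll overlay the detections on the color map to catch mistakes.

Fifth, I'll calculate the density as NΛ²/A, where N is the pinwheel count and A is the area searched, in squared grid steps. The spacing deserves the most care because it is squared. A 10% error there shifts the density by about 20%.

Finally, I'll repeat this for all ten runs and compare the mean and spread with the primate value of roughly three pinwheels per squared spacing. The grid map will be my main figure, with the lattice of centers described in its caption.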